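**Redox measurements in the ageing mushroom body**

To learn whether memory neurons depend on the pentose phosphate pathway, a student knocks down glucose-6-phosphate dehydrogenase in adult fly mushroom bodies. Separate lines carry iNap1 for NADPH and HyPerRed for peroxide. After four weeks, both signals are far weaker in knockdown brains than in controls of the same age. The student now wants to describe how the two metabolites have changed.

Concluding that both metabolites fell could mistake sensor failure for biology. Stress should lower iNap1 excited at 405 nm but raise HyPerRed. Limited evidence suggests that prolonged knockdown can extinguish both, beyond normal fading with age. For each genotype and age, therefore, require fluorescence above sensorless tissue and a response to challenge: oxidant then NADPH for iNap1 in permeabilized brains, and peroxide for HyPerRed. Compare only ages where every group passes, and record dark brains as unmeasurable. At four weeks, measure damage instead, dividing 4-hydroxynonenal staining by N-cadherin staining.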